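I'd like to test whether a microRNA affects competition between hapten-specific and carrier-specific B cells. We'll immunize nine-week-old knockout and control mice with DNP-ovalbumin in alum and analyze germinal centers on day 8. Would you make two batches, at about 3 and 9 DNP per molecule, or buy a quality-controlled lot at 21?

The purchased lot stakes everything on one intense stimulus, and a readout that has topped out conceals changes upstream. Mild myosin inhibition weakens a platelet's pull while sparing its shape, probably because shape requires only a little force.

Here, hapten dominance could top out in both genotypes, making your microRNA look unimportant. Ovalbumin with about 17 or more groups of another hapten, NP, can hide competition phenotypes this way. I suspect DNP can too.

Make the two batches, and pilot them in wild-type mice, since DNP's switch point may differ. Stain for DNP and ovalbumin binders, adjusting density until both are measurable and each leads with one batch. Then compare dominant-to-subdominant ratios across genotypes. A true change in dominance should favor opposite specificities with the two batches.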